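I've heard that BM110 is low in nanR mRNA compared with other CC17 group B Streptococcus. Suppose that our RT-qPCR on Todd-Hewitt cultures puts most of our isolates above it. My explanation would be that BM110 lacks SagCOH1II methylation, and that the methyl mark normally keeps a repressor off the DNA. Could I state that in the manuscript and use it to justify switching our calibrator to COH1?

You can state the methylation explanation and switch calibrators, but the repressor step is unproven. SagCOH1II methylates a site just upstream of the nanR start codon, and this raises nanR mRNA. It also blocks plasmid DNA that lacks its mark. BM110 has no such system, which makes it both readily transformable and low in nanR, whereas about 90% of CC17 isolates are carriers. None of that needs a hedge. How the mark produces more transcript is unsettled, and your RT-qPCR would not show whether a repressor is involved.

To connect the explanation to your own collection, screen each isolate by PCR alongside COH1. Verify methylation with a 1 h Cfr13I digest at 37°C, which cuts BM110 DNA and spares DNA modified by the system. Then compare gyrA-normalized nanR in carriers and noncarriers harvested at equal OD600.

Your justification stands without the repressor, so leave it out and write: "We calibrated to COH1 because, like most CC17 isolates and unlike BM110, it carries SagCOH1II, which raises nanR mRNA through methylation."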